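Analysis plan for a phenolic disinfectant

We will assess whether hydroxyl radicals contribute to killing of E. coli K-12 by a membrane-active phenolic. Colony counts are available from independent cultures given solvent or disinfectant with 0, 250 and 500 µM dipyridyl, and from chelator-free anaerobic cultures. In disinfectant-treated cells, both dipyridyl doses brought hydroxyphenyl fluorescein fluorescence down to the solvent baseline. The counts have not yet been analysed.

Failed rescue is ambiguous when suppression is unverified, since dipyridyl can worsen radical signal and killing with some membrane-active compounds. Reports vary, so each compound needs checking. Here, the signal reached baseline in co-treated cells, and we will use the standard interpretation.

At each chelator dose, we will calculate log10(count without disinfectant / count with disinfectant). Reduced killing will support a radical contribution, while unchanged killing will indicate that radicals are probably not required. We will calculate the same quantity for the anaerobic cultures and report whether it agrees.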